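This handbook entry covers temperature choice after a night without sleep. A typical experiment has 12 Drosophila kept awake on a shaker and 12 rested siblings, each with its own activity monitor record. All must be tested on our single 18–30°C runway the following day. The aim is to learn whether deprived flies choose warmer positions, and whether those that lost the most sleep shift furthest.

Most people would first try filming each fly for 20–30 minutes, borrowing the duration from group assays. That takes all day. Preference rises meanwhile, and about two hours of recovery sleep can erase the warm shift in waiting flies.

1. Equilibrate the gradient for ten minutes under steady light, so that every fly meets the same conditions.
2. Leave one fly undisturbed on the runway for three minutes, because a solitary fly settles in about that time.
3. Record the temperature where it sits, once. Tracking or waiting 10–20 minutes gives much the same preference.
4. Remove the fly and recheck the gradient to catch drift. At five minutes per cycle, all 24 fit into a fixed two-hour window.
5. Alternate deprived and rested flies, and stagger the end of shaking, so that clock time is balanced and recovery is equally brief.

The timing has had little independent checking. On a new runway, compare 3-, 10- and 20-minute readings, and extend trials only if the drift matters against an expected shift of roughly 1–2°C.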